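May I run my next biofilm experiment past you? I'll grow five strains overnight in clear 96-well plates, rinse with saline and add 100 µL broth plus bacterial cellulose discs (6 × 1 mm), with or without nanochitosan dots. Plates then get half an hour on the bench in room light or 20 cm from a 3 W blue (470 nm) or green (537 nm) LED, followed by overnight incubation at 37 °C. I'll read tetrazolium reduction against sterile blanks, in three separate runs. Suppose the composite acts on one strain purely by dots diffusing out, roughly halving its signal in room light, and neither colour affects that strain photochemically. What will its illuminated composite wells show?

If the dots work simply by diffusing out, and neither colour does anything photochemical to this strain, I'd expect the illuminated wells to look like the ones in room light. What could undo that is heat, since a lamp that warmed the wells substantially might speed release, alter the discs or stress the biofilm.

So how much heat arrives? A 3 W LED gives off at most roughly 1 W as light, with the rest mostly leaving through its heat sink. At 20 cm, a broad beam delivers something like 1 mW per square centimetre. A well covers about a third of a square centimetre, so it receives around half a joule in half an hour. That would warm 100 µL by only a degree or so even if all the light were absorbed and no heat escaped. In practice, most passes through and the plate sheds heat continuously, so I'd expect a fraction of a degree, and little more with a narrower beam.

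Those wells also start at room temperature, and every plate then spends the night at 37 °C, far warmer and for far longer. Any tiny head start in diffusion will vanish during that incubation, and such slight warming won't harm the cellulose or the cells.

The straightforward expectation holds. Under both blue and green light, that strain's composite wells should give roughly half the blank-corrected signal of the cellulose-only controls, matching room light within run-to-run scatter.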